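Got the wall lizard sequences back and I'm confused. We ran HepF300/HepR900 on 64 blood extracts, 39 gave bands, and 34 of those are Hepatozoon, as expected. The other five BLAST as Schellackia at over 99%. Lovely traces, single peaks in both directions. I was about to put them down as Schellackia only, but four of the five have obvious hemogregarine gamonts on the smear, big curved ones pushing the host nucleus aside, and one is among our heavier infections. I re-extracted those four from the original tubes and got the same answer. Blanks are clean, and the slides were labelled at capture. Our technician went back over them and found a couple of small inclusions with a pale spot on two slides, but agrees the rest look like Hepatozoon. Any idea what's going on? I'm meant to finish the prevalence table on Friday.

Those four lizards most likely carry both parasites. Although designed for Hepatozoon, HepF300/HepR900 tends to favour Schellackia in mixed infections, so even sparse Schellackia can give clean traces while gamonts are abundant on the smear. Re-extraction would reproduce the bias. The small inclusions fit Schellackia sporozoites, whose refractile body appears as a pale spot. The fifth lizard could carry both too, since smears miss light infections.

- Run all five with HEMO1/HEMO2, which targets hemogregarines, alongside a known Hepatozoon positive, and sequence the products. This is the quickest confirmation. Melt-curve qPCR is an alternative, with any second peak verified by sequencing.
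- If that fails, design a primer against sites where your hemogregarine and Schellackia sequences differ. Cloning is a fallback, but may need many colonies.
- Photograph the inclusions and rescan all five slides, including the white cells.

For Friday, give PCR and microscopy separate columns. Enter the four as coinfections, Schellackia by sequence plus hemogregarine by smear. Enter the fifth as Schellackia present, hemogregarines undetermined, changing that to "not detected" only if the independent molecular test is negative. That gives Schellackia in 5/64 (7.8%) and hemogregarines in 34/64 (53.1%) by sequence, or 38/64 to 39/64 (59.4 to 60.9%) with smears included, depending on the fifth. Add any smear positives among the 25 without bands.

Call the Schellackia figure a minimum, since the strength of the bias is uncertain and a Hepatozoon read doesn't exclude it. If coinfection is central to your study, test known mixtures. I'd leave the unsequenced gamonts as hemogregarines, because Karyolysus is common in wall lizards and looks similar. Check your 34 against it too, as its 18S falls among sequences labelled Hepatozoon.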